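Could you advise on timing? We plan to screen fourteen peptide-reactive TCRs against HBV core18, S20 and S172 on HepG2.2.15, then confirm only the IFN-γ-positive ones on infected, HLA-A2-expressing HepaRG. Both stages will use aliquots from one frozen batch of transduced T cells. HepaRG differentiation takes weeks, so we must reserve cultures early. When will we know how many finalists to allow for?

Drift in the T cells between stages would normally concern me, but your frozen batch deals with that.

Your head count, though, comes through a single gate. When an early filter supplies less stimulus than the final test, it removes candidates that would have passed, and the confirmation stage never gets to expose the loss.

An S172 TCR can be silent on HepG2.2.15 and nevertheless kill infected HLA-A2-positive HepaRG. Your list could therefore come out short by an entire specificity. Little is known about why: the line's low envelope may be insufficient at modest avidity, and its background may play a role.

Failure on that line alone shouldn't cost a receptor its place. Give the first stage a range of antigen levels and two backgrounds by including envelope-rich HepG2-SML and S-transfected HLA-A2 HeLa, with antigen-negative controls for both. Read viability and IFN-γ across 1:1 to 1:50 TCR-positive effectors, and trust a failure only where a receptor of the same specificity succeeds. You can count survivors after the 72-hour hepatoma readout. Meanwhile, reserve HepaRG for finalists against all three epitopes, allowing about two days of coculture without hydrocortisone.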